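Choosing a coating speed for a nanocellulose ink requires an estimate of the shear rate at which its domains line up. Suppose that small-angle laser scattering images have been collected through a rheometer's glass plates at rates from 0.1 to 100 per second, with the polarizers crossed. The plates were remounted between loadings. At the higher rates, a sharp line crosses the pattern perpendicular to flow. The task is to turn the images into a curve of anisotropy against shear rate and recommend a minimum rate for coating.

The usual approach is to divide the intensity perpendicular to flow by that parallel to it and see where the ratio rises, but this credits all the light to the ink. Glass and optics can throw a narrow streak into the perpendicular sectors, even through crossed polarizers. The ratio then exaggerates alignment, and the recommended rate may be too low. A late onset does not clear the instrument, since deformation also changes the sample's birefringence and hence the light passing the analyzer.

1. Image the fixture without ink, matching the beam position, polarizers, exposure, and gain.
2. Repeat at several lower-plate rotations, for example every 45°, and preferably turn the upper plate too. This step matters most, because streaks can come and go as different glass enters the beam.
3. If streaks appear, clean the optics or select a clear position, and rerun the series.
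4. Mask remaining artifacts using sector widths taken from the blanks. Apply the same mask at every rate, and treat its pixels as missing, never as zero. Do not rely on subtracting one blank.
5. Average the unmasked intensity at each azimuth within one band of q = (4π/λ)sin(θ/2) that clears the beam stop. Here λ is the wavelength and θ = arctan(r/L), where r is the distance from the beam center and L is the sample-to-screen distance.
6. Calculate anisotropy only where peaks are reproducible, lie about 180° apart, and remain stable when the mask width changes modestly. If the mask hides the peaks, the onset is unresolved and needs cleaner measurements.

Report the blanks, artifacts, and masked sectors with the curve. Keep any streak that is absent from all blanks, survives cleaning and reloading, and tracks shear reproducibly. It describes micron-scale domains, so confirm with birefringence or X-ray scattering if the coating requires aligned particles.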